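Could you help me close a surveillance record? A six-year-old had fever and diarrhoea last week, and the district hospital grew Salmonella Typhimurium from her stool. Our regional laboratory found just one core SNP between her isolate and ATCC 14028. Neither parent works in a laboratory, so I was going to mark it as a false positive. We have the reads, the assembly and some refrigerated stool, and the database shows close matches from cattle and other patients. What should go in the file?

Keep her as a provisional case. Descendants of ATCC 14028 occur in people, animals, food and water, often with core genomes identical to laboratory stocks. Stocks themselves commonly differ by a few SNPs, so your distance cannot reveal the origin.

1. Leave three explanations open: contamination or mix-up, infection acquired through a laboratory, and infection from food, animals or the environment.

2. Call both laboratories first. Ask which control strains they actually use and when they handled them. Contamination is unlikely if neither has this strain, and more plausible if it was handled manually at the same time as her specimen.

3. Compare the entire assembly with the reference and its cluster neighbours, excluding contaminating DNA and sequencing controls. Engineered transposons or markers indicate laboratory origin. Newly acquired natural plasmids or prophages favour time outside, though they do not prove it. Expect these in only about one field genome in ten. Finding neither kind of feature decides nothing.

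4. Review the sources, dates and places of the cattle and patient matches, and verify important details with the submitters. Recovery by independent laboratories that do not use the strain supports real circulation. Do not link her to them on similarity alone, since identical core genomes appear in unrelated settings.

5. Interview the family about food and animals. Also ask whether anyone in the household has contact with laboratory work, practical classes or biological waste transport. Having no such link does not imply contamination.

6. Have a fresh stool tested independently if possible, or reculture the stored one. Sequencing the same isolate again cannot exclude contamination that happened earlier.

In the file, write: "This isolate belongs to a lineage found both in laboratory stocks and in real infections. Its source is unresolved." Contamination does happen, and the observational evidence on this lineage gives no probability for her particular isolate. Remove her from the count only if independent evidence points to contamination.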